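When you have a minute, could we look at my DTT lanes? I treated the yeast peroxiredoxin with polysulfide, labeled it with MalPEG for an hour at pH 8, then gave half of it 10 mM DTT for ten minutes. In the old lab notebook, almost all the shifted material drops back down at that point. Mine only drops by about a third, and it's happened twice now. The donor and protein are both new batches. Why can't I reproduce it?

My best bet is that less of your protein is persulfidated. Free thiols also shift with MalPEG, but DTT can't remove that label. I'd suspect these causes, in order:

- The new donor is weaker. Polysulfide batches vary and degrade, so dissolve it fresh in degassed buffer with 0.1 mM DTPA and check sulfane sulfur by cold cyanolysis.
- The new protein carries reductant. Leftover DTT or TCEP destroys donor and persulfide, so desalt twice just before loading.
- The persulfide loses sulfur during labeling. An hour at pH 8 can let the adduct become a DTT-resistant thioether. Try 15 minutes at pH 7 with 2 to 5 mM MalPEG in 1% SDS.
- Reduction is incomplete. Leftover MalPEG consumes DTT, so try fresh 50 mM DTT for 30 minutes at 37 °C in SDS.

One gel should separate these. Treat desalted protein with zero, one, three and ten times your usual donor dose, each with and without DTT. At the usual dose, also test undesalted protein, shorter labeling and stronger reduction. Whichever restores reversal identifies the cause, while the no-donor control should stay shifted. Leave gaps beside DTT lanes because it diffuses.

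If nothing helps, swap in any surviving old batches one at a time, or get an intact mass after NEM labeling, looking for +157 Da (persulfide) versus +125 Da (thiol).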